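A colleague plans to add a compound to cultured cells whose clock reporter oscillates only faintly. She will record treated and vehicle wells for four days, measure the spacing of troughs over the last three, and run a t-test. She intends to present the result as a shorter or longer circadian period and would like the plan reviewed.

Troughs alone cannot settle this. Across three weak cycles, one marker can show significant shortening while another shows significant lengthening. She should first run an FFT-based rhythmicity test on each exponentially de-trended trace. She should then estimate periods from a damped cosine and from the spacing of peaks, troughs, rising mean-crossings and falling mean-crossings, testing each treatment difference by permutation with Bonferroni correction. A firm direction needs reliable rhythms in both groups and several estimators in significant agreement. If any significant effects oppose each other, she should present all five and claim no direction.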